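When does a measurement count more than its name suggests? Microbiologists estimate bacterial polysaccharide from the Congo red that leaves solution when a culture is centrifuged. But gentamicin, added to maintain plasmids, can precipitate the dye, and that loss is scored as polysaccharide too.

Virologists estimate HIV particle release from the structural protein Gag in culture fluid. A drug that blocks its attachment to membranes can raise this total while particles dwindle, probably because soluble Gag escapes. Both assays credit one source with the work of two.

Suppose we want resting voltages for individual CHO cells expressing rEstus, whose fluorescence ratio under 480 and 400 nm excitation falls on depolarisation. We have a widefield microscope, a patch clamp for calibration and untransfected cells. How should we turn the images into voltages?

Each brightness is also a total, pooling every sensor molecule in the chosen area. Surface sensor corresponds to particle Gag, and internal sensor to soluble Gag. In HEK293T cells, internal spots can be bright at 400 nm yet nearly invisible at 480 nm, probably because they are acidic. If CHO cells have them, whole-cell ratios will read too depolarised, by varying amounts. Inspect both channels to find out.

Subtracting untransfected cells cannot help, since they lack sensor, and the separation must be made in the image. Trace a narrow band along the rim at 480 nm, and remove stretches touching spots at 400 nm. Take the background-corrected ratio from identical pixels in both channels, and calibrate on clamped cells outlined by the same rule.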